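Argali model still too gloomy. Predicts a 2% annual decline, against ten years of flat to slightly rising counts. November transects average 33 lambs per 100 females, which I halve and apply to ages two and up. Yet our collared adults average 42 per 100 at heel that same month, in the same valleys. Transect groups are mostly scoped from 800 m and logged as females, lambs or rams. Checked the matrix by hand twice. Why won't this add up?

Your transect "females" very likely include yearlings of both sexes, which are hard to separate at 800 m. Applying that diluted ratio only to ages two and up discounts nonbreeders twice. If they make up 21% of logged females, 42 becomes 33.

Calculate female lambs as 0.165 × (adult females + 2 × yearling females), using modeled numbers for the same November as the lambs. Yearlings needn't breed: this rebuilds what you logged as females, with the 2 restoring yearling rams. Alternatively, use the collar figure, 0.21 female lambs per adult, on adults only. If few collared animals are two-year-olds, give that class a lower rate. Either route should add roughly three or four percentage points to annual growth, about what your counts suggest.

To confirm, classify some groups at close range this November, separating yearlings by sex. If those passing as females aren't evenly split, replace 2 with one plus their males per female. Too few yearlings to explain the gap would point to missed lambs. If the model still declines, check that lamb survival runs from November, so summer deaths aren't counted twice.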